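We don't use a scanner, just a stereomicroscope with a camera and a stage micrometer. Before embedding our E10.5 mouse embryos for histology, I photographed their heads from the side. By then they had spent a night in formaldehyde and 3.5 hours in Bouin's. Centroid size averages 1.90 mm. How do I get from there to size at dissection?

Divide by 0.735 and report about 2.6 mm, alongside your measurement and that factor. The shrinkage happens in the fixative, whichever instrument follows. Bouin's can cost these heads a good quarter of their linear size, so the familiar 10–20% allowance undercorrects. Formaldehyde–glutaraldehyde costs nearer 2–8%, though shape may still suffer if you ever scan in air.

The factor is tentative and results vary by lab. Check it by photographing a new litter submerged, in matching poses, before and after fixation, then dividing the fixed mean by the fresh mean.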